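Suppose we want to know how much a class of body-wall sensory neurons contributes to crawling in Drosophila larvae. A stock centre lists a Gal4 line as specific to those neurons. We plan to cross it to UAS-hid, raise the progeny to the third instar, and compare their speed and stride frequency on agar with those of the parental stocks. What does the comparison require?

Crawling scores come from survivors, and hid acts wherever Gal4 does. Supposedly gland-specific AB1-, C147-, T155- and 34B-Gal4 leave no larvae alive with hid, yet unheated third-chromosome hsp70-Gal4 gives larvae without detectable salivary glands that can pupariate. If those deaths reflect expression in vital tissues, your catalogued line could mislead similarly.

Two crosses follow. Hid can erase stray cells, so map expression with UAS-GFP.nls alone. Then add hid, confirm neuron loss and count survivors. Film crawling only with a driver that marks just those neurons, removes them and leaves enough third instars.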